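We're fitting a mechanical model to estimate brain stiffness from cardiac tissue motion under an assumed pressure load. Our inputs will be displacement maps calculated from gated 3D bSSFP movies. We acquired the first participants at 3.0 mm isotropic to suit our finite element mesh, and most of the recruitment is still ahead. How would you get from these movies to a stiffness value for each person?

Your 3.0 mm acquisition is the first thing I would change. Phase-based optical flow can recover these small movements, but past approximately 1.8 mm it may overread them, even with matrix and physical smoothing held constant. Under a fixed load, excess displacement makes the fitted brain too soft. The algorithm works from brightness, so voxels straddling tissue and fluid may contribute false motion, though that cause remains a hypothesis.

Scan everyone at a single resolution between 1.2 and 1.8 mm, and transfer displacements to the mesh afterwards. Have an early participant undergo both protocols twice to see whether they disagree more than repeats do. The evidence is qualitative, so don't rescale existing maps.

Pad consistently and extract amplitude A and phase φ with a complex steerable pyramid using six orientations. Loop the cycle five times, retaining harmonics one to four in the phase change Δφ. Solve for u by minimizing Σ W·A²(∇φ·u − Δφ)² over orientations, the finest two levels, and a Gaussian window W, initially with σ = 6 mm. Discard motion over 1.5 voxels and convert to millimetres. These are apparent displacements, so check their amplitudes against DENSE before fitting stiffness.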